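A method proven on one version of its target may report other versions as absent.

An antibody catalogued against a domain common to the splice forms of the fly protein Mmp1 ought to detect them all. One form nevertheless gives no band, probably because the real binding site lies in a variable region just beyond that domain.

Likewise, primers designed for the reference parC gene of Mycoplasma bovirhinis, a cattle bacterium, pass over a divergent second copy. A mutation linked to poor antibiotic susceptibility often lies only there, while the ordinary copy reads as reassuringly normal.

**Exercise.**

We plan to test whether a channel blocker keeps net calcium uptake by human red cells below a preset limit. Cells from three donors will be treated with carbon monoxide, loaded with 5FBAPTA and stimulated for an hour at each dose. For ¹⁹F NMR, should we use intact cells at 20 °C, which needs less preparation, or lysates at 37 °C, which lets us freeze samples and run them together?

**Solution.** Comparing a total with a fixed limit requires every contributing form to register, since any omission favors a pass. The familiar calcium complex at 5.8 ppm resembles the detected splice forms or the reference gene. The missed relative is probably that same complex attached to protein. A dose could therefore seem adequate while still admitting too much calcium. No new probe is needed here, because the missing signal is merely too broad, and becomes clearer with warming and lysis.

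Choose the lysates. At 20 °C, a two-peak analysis omits something like a third of the chelated calcium, a figure too uncertain to serve as a correction factor. Wash in calcium-free saline before freezing and thawing, then collect relaxed spectra at 37 °C. Fit F at 0 ppm, B at 5.8 ppm and the broad P near 7.3 ppm. Determine total chelator per liter of cells, C, by adding a known amount of its potassium salt. Calculate C × (B + P)/(F + B + P), subtract the starting value, and compare that with the limit.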